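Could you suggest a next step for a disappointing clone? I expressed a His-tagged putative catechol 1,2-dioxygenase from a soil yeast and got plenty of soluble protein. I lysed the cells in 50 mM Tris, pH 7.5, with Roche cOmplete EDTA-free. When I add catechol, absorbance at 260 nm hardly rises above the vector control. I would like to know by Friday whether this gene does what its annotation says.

Most people would reach for iron salts, but I would first remove your protease inhibitor. Even though it lacks EDTA, that cocktail can almost silence a yeast catechol dioxygenase. The mechanism is unknown and the evidence covers just one enzyme, so test yours directly.

Grow a new culture and lyse half the pellet in your current buffer and half in Tris alone, keeping both cold. Read them promptly, because crude extract can lose about half its activity in a day in the fridge, and freezing can destroy it.

Follow 260 nm at 20-25°C with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5. Run a known-active enzyme too, and correct for the vector background. Then treat some Tris-only lysate with cocktail, reproducing your original concentration and contact time.

If omission reveals activity and addition suppresses it, report the gene as functional. Desalting your old sample cannot settle this, since the inhibition may not reverse. Turn to iron loading, tag position and other substrates if the fresh, untreated extract also fails.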